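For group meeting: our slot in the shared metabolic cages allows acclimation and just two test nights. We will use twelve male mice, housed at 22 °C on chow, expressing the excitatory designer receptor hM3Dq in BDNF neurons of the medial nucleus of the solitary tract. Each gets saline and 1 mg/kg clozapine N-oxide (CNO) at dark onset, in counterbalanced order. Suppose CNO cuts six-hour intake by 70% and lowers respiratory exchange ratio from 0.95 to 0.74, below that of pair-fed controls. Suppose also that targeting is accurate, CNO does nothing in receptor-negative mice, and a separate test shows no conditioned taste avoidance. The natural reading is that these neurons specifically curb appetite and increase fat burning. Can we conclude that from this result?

Accurate targeting and the receptor-negative result dispose of stray expression and CNO's own effects. The absence of taste avoidance argues against malaise. Rebound feeding could spill into the second night, but counterbalancing lets me see that, and the first night stands alone as a comparison of six mice against six.

Eating less lowers the respiratory exchange ratio by itself, which pair-feeding addresses. This nucleus also influences breathing, but retained carbon dioxide should shift the ratio only transiently, since body stores are small against six hours of production.

What else could differ between a stimulated mouse and one eating the same amount? The medial solitary nucleus regulates autonomic outflow, including heart rate and thermogenesis. At 22 °C, a mouse spends a substantial share of its energy keeping warm. If activation suppresses that, it could become cold, still and torpid. Such a mouse would eat little and run mostly on fat, with a ratio near 0.74. The effect would require the receptor and need not produce taste avoidance, so it could pass every control listed.

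Would the ratio still mean more fat burning? It gives the fuel mix, while the rate of fat oxidation scales roughly with oxygen consumption times one minus the ratio. Against saline, that second factor rises from 0.05 to 0.26, so oxygen consumption would have to fall about 80% to cancel the increase. But some increase is expected from undereating alone. If pair-fed mice sat at, say, 0.80, oxygen consumption only about a quarter below theirs would erase the advantage. The stimulated mice could have the lower ratio while burning less fat.

I don't know that this suppression occurs, but it would undermine both halves of the claim, and checking needs no extra nights. I would keep the crossover, extract absolute oxygen consumption and fat oxidation from the cage gas records, and record core temperature with activity by telemetry. Preserved temperature and movement, with fat oxidation above pair-fed levels, would support the proposed reading. An early collapse below pair-fed levels would point to general metabolic suppression.

For now, I can conclude that activation reduces intake and shifts the fuel mix toward fat, but not that it specifically curbs appetite or increases fat burning.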